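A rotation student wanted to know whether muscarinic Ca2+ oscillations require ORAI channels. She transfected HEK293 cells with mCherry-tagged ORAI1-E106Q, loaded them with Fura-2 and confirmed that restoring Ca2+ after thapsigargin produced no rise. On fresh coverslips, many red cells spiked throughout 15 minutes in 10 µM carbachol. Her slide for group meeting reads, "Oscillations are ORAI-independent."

The slide claims more than the experiment shows. A flat add-back means only that entry has fallen below what Fura-2 can detect, and a trickle that small may refill stores between spikes. This explanation is inferred, but a channel containing E106Q subunits need not be silent. The mutant can leave HEK293 cells oscillating even though it largely stops HSG salivary cells.

What she lacks is a view of zero entry under carbachol. She should image vector controls, mutant cells and ORAI1/2/3 triple knockouts in one session in 2 mM Ca2+. Controls in 5 µM Gd3+ will serve if knockouts are unavailable. Cells without entry should give a few spikes at most. She should then apply 5 µM Gd3+ to mutant cells that are still spiking. If they stop, residual entry was probably keeping them going.

For each coverslip, she should report oscillating, plateau and nonresponding fractions, along with frequency among oscillators. For now, the slide should read, "Oscillations persist with E106Q, and completeness of block is untested."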